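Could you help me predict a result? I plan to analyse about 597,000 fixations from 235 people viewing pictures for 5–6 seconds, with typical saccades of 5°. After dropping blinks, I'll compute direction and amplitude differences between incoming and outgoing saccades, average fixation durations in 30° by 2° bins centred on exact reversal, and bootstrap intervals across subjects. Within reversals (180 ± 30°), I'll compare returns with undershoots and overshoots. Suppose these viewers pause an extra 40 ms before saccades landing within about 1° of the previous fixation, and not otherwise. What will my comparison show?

Direction and amplitude differences together describe where the eye lands relative to the previous fixation. An exact reversal with equal amplitude returns to the same spot, while a shorter or longer reversal undershoots or overshoots it. Because your bins are centred on exact reversal, the return bin covers amplitude differences from −1° to +1°. A saccade in any other amplitude bin must land at least 1° from the previous fixation, so essentially none of those will carry the extra pause.

The question is whether the return bin is so wide that it washes the effect out. For a 5° saccade, being 15° off in direction means missing sideways by about 1.3°, and being 30° off means missing by about 2.6°. Your bins therefore mix true returns with near misses. If landings were evenly spread, roughly 60% of the central 30° by 2° bin would lie within the 1° zone, as would roughly 30% of the wider 180 ± 30° band at matched amplitude. Any clustering around exact returns would raise those fractions.

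That reduces the peak but leaves it easy to detect. Even if only 1% of your fixations fell in the return bin, you would have about 6,000. With a duration standard deviation of roughly 100–150 ms, the standard error would be around 2 ms, perhaps somewhat more when bootstrapped across subjects.

Your comparison should therefore show longer fixations before returns than before either undershoots or overshoots, with a narrow peak at zero amplitude difference and baseline values on both sides. As rough estimates, expect an excess of 25–30 ms in the central bin and 12–20 ms averaged across the full reversal band, with bootstrap intervals for the differences excluding zero.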